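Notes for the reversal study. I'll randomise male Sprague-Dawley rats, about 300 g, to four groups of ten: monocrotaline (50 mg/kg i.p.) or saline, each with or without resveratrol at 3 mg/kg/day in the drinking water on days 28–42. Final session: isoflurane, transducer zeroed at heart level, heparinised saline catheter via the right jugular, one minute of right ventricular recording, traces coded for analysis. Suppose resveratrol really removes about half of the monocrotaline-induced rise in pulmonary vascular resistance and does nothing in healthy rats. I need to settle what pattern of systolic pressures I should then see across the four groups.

These pressures will be recorded under isoflurane, which depresses contractility and could affect a strained right ventricle more than a healthy one. To erase the treatment difference, though, it would have to take roughly 15–20 mmHg more off untreated than treated monocrotaline rats. With the same light anaesthesia throughout and a brief recording, a differential of a few mmHg is more plausible. That would narrow the gap slightly without changing the order.

Right ventricular systolic pressure should therefore follow resistance, given reasonably maintained cardiac output. As rough estimates for day 42, both saline groups should sit near 25 mmHg, monocrotaline alone near 60 mmHg, and monocrotaline plus resveratrol near 40–45 mmHg. Pressure may fall by a little less than half of the excess if unloading the ventricle improves its output.

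I'll test the monocrotaline-by-resveratrol interaction by two-way ANOVA, with a planned comparison of the two monocrotaline groups. The expected pattern is partial reversal, with treated rats clearly below untreated monocrotaline rats but still above two indistinguishable saline groups.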